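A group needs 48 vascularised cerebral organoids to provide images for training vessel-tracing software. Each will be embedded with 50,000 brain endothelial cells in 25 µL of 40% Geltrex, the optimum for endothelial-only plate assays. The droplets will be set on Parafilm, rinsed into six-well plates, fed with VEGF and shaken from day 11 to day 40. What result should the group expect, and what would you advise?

One might first fear that the cells will pile up in layers, but that is a problem of doses around ten times this one. The real concern is an optimum borrowed from a setting without the demands of the intended use. A property that is never taxed seems not to matter. Two strains of cheese-making bacteria can look alike because both barely digest themselves in plain buffer at 30 °C, while warming to 37 °C separates them.

The plate is the undemanding condition here, since it never requires the gel to hold together while moving. It also lacks the organoid, and so undersells denser gel. Droplets already break easily at 60%, so at 40% the group should expect breakage during collection and shaking, and probably too few usable specimens, although no rate can be given.

I would advise starting at 80%. Its poor showing with endothelial cells alone doesn't count against it, because the droplet only carries the cells until it degrades, whereupon they form networks on the expanding organoid and grow inward. For each organoid, mix 5 µL of cells at 10 million per mL with 20 µL of Geltrex on ice, and set for 30 minutes at 37 °C. Rinse gently into the wells, and allow three static days before shaking at about 85 rpm.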